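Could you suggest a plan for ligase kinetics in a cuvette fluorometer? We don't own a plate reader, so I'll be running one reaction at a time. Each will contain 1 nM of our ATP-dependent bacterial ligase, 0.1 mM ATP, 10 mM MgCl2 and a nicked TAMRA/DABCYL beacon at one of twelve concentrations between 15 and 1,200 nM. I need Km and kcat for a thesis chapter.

Establish which beacon concentrations you can fit before working through all twelve. In this kind of assay, the signal can start late and apparent rates can sink from around 300 nM, even though gel rates show no inhibition. Such points make Km and kcat too small, or suggest a misleading Ki. Your fluorometer and reagents may behave differently, so let a pilot decide.

Record reactions at 100, 225, 300, 600 and 1,200 nM every 5 seconds. In the same cuvette, read nicked and sealed beacon dilutions without ligase. Subtract the nicked calibration slope from the sealed one, using their linear portions, and divide each initial reaction slope by that difference to get v.

If you see linear standards, immediate rises and no downturn, use all twelve concentrations. If not, follow quencher-free substrate on a urea gel at early times, expressing product as fraction ligated × substrate concentration. Consider inhibition if the gel rates decline as well. If they stay up, place your series below the affected concentrations, fit the plain Michaelis–Menten equation, and report apparent Km and kcat = Vmax/[E].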